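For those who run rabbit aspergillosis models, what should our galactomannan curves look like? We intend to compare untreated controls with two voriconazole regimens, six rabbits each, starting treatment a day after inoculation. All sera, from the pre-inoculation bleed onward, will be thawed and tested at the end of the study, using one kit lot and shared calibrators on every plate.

Variation between plates is the obvious concern, but a single lot and shared calibrators should keep it small.

What you leave unknown until too late is whether each animal starts low. A marker can report recovery only if disease is what raised it. Where it was high already, successful treatment can look like none at all.

Most controls should start low and rise, and effective treatment should blunt or reverse that rise. But you may also get flat, high lines in any group, because some rabbits have an index above 3 before infection and stay there. The cause is unknown, and the frequency uncertain, possibly a third. Those curves would make voriconazole look worse, and baseline subtraction won't reliably rescue them.

Take the baselines out of the final run. Test during acclimatization, before any surgery, with a preset cutoff starting from 0.5. Rebleed positives and replace those confirmed. Then test within a day before inoculation, and read those results before assigning groups.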